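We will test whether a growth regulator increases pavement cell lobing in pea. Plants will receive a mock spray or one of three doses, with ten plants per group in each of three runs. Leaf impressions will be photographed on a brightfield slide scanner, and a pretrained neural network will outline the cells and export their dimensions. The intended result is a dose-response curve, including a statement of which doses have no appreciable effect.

The network reports only the cells it manages to outline. If it fails more often on large, intricate cells, any dose that creates them will lose its most responsive cells, flattening the curve. Scanning more leaves or keeping settings constant would not repair this. Evidence for the problem is limited and comes from other software on stained Arabidopsis, so we will measure it in our own material.

1. We will superimpose the outlines on the scans and tally, by dose, the complete, focused cells that were omitted or divided, noting their appearance.
2. As the main safeguard, an analyst unaware of dose and network output will draw a diagonal through each field and trace every complete, focused cell it meets in ImageJ. We will aim for 60 to 100 cells per group per run, spread across all ten plants.
3. Both sets of outlines will supply area, circularity (4π × area / perimeter²) and solidity (area / convex hull area). Falling ratios generally signal stronger lobing.
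4. Within each dose, we will compare the distributions, concentrating on the largest and least circular cells. Because a line intercepts big cells more often, we will also contrast traced cells the network found with those it missed. Discrepancies on shared cells will indicate differences in boundary placement.
5. We will estimate each dose's difference from mock by both methods, with plants as replicates and run as a block. If detection varies with shape or the estimates conflict, the curve will come from the tracings. We will apply no constant correction, since the error may vary with shape.
6. Automated lobe counts will be labeled as describing detected cells only. A dose will be called ineffective only if the traced sample's confidence interval excludes a meaningful change, defined in advance.

If nearly all eligible cells are outlined correctly and the methods agree across all shapes, the automated curve will stand.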